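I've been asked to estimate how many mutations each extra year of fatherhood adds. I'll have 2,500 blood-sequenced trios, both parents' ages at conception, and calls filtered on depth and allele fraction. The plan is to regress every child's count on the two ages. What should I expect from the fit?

Each count is a subtraction, descendant minus ancestors, and I see the ancestors only through a proxy. Anything that drops out of the proxy gets added to the difference.

A deletion in a parent's dominant blood clone would do that, turning inherited variants into hundreds of clean-looking calls. Most children should have around 60–70, but one with a thousand could distort my slope, in a direction depending on the father's age, and widen the scatter enough to hide real outliers.

I therefore can't assume that extreme counts are germline. I'll fit an identity-link negative binomial model and flag studentized residuals at P < 0.05/2,500. For each flagged child, I'll look for calls concentrated in one region where a parent has lost heterozygosity, then mask it to see whether the remainder fits the ages. I'll remove those trios and any of poor quality, and refit before quoting a slope.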